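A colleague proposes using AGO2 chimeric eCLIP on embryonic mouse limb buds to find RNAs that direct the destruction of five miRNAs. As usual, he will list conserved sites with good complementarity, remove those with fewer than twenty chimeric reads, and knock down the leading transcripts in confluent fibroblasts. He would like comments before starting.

The twenty-read cutoff could discard real triggers. In embryonic AGO-CLASH, counts poorly predict which conserved, well-paired sites work in fibroblasts, and you should expect similar trouble with eCLIP chimeras. Enrich for the five miRNAs, keep your pairing and conservation filters, and take three expressed sites apiece by strongest 3′ pairing energy, a serviceable ranking with no proven edge. Findings vary by lab, so check whether counts recover your known triggers before giving them weight. Drop the cutoff, screen by knockdown, and confirm hits by deleting their sites.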